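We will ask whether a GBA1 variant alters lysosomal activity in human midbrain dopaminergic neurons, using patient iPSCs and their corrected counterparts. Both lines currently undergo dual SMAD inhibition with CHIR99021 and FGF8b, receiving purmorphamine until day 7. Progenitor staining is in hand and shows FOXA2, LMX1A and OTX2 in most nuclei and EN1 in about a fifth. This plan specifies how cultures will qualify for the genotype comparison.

Cultures will qualify on EN1/LMX1A co-expression among all nuclei, with FOXA2 and OTX2 retained. Abundant FOXA2 could admit incompletely specified cells, making our lysosomal measurements describe the wrong neurons. Before altering WNT or FGF8, we will test whether day 7 withdrawal limits EN1, which sustained purmorphamine can increase sharply without shifting the other markers. Because this effect is not widely replicated, each line will undergo at least three paired differentiations differing only in whether purmorphamine continues through patterning. The schedule reliably giving greater co-expression will then serve both genotypes.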